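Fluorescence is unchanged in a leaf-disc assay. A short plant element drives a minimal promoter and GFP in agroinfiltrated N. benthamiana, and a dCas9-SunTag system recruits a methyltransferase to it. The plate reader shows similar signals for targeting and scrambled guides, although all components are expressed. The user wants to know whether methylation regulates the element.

The plant may have methylated the reporter first, masking any response. Recruit the TET1 demethylase instead, trying central and terminal guides one at a time. Using discs from the same leaf, divide targeting/scrambled fluorescence with active TET1 by that with dead TET1. Values consistently below one across plants mean methylation supports expression, and values above one mean it represses expression.

This cause is not firmly established, so check baseline methylation and editing by bisulfite sequencing. If the baseline is saturated, move methyltransferase tests to Saccharomyces cerevisiae, remembering that yeast negatives cannot exclude plant responses.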